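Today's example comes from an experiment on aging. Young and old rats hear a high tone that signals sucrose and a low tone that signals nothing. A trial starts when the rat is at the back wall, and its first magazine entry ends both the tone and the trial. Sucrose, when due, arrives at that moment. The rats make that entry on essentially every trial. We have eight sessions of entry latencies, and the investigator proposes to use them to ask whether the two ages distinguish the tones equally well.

Is one measure enough? Think about when it would fail. If a cue runs for a fixed period and the rat can come and go, learning has several outlets. One rat lingers, another keeps popping in, and another arrives early. Pick a single outlet and you underestimate the animals using the others. In that design, you would report time, entries and latency, and add first principal component scores fitted to each rat's standardized trials.

Now look at how these trials end. The first entry stops the tone. Each completed trial therefore contains exactly one entry and effectively no magazine time during the cue. No rat can show what it knows by lingering or returning, and there is nothing to gain from combining latency with two constants.

So the investigator is right. Average latency for each rat, tone and session, check the residuals for skew, and run the ordinary mixed ANOVA. Faster arrival during the high tone indicates discrimination, and the age × tone and age × tone × session interactions tell you whether it differs with age.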